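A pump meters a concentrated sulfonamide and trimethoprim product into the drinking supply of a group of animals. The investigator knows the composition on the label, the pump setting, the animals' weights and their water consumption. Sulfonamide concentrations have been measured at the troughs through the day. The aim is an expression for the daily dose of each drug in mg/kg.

For each drug, trough concentration is C = S × f × R, where S is nominal stock concentration, f is pump fraction and R is the fraction delivered. Therefore:

Trough ratio = labelled ratio × R(trimethoprim)/R(sulfonamide).

The label holds only when the recoveries match, which sulfonamide measurements cannot establish. Trimethoprim's R can be around 0.05 while its partner's approaches 1, even from uniform-looking stock. That figure has limited support and cannot serve as a correction. Assay each drug at the troughs, then calculate daily dose = Σ C (mg/L) × interval intake (L/kg).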